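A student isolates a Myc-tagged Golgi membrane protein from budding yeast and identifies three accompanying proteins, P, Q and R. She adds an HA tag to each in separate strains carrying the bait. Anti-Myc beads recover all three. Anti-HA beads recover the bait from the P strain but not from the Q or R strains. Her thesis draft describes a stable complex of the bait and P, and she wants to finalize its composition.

**Question 1. Do her results justify leaving out Q and R?**

No. Genuine subunits can co-precipitate in a single direction, so demanding both may eliminate much of a complex. A hidden tag or dissociation on the beads might be responsible, although neither explanation is established. The reverse result supports P and leaves Q and R open.

**Question 2. Which experiments should determine the composition?**

Native co-migration should carry the most weight. She should solubilize crude membranes mildly, choose conditions giving a sharp bait band on native PAGE, and run the candidates alongside, blotting for Myc and HA. Each antibody needs cells lacking its tag, because anti-HA alone can produce a large band resembling a complex.

She should also repeat both pull-downs with negative controls, loading about 1% of the input, 3–10% of the eluate for the captured protein, and the rest for its partner. Reproducible co-migration with specific precipitation either way qualifies a subunit. Co-migration alone is provisional.

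**Question 3. Suppose Q co-migrates but R gives no native band. What follows?**

Q qualifies, and R needs a detergent dilution series probed for both R and bait. Detergent can extract one subunit while the others remain in a crisp band. Only if R stays absent at lower concentrations should she consider tagging its other end. If it continues only to precipitate, she should call it associated.

For doubtful cases, she can deplete a known subunit genetically and look for a lost candidate band or reduced abundance. She needs native and denaturing blots, since a protein can leave a complex without being degraded. Unexpected localization, or unchanged complex migration after deleting the candidate, would not disqualify it.

This approach has a mixed record across laboratories, so she should check it on a known subunit. It requires a complex that survives electrophoresis, and a tightly bound client could still pass.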